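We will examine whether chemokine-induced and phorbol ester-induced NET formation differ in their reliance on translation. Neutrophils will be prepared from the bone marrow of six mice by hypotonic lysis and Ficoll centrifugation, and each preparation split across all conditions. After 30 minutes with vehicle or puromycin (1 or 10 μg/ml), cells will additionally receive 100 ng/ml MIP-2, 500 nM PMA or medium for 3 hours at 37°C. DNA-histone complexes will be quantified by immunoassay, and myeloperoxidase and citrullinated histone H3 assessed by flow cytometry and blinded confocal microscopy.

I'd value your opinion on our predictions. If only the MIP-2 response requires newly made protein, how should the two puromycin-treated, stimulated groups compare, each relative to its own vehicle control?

Your comparison needs cells that stay viable and respond within three hours. NET assays were largely developed on mature human blood neutrophils, whereas mouse marrow cells are less mature and generally respond more slowly and weakly. That could narrow your signal, but these are strong stimuli, your readouts include early histone citrullination, and splitting each preparation matches maturity across conditions. I would expect smaller responses with the same pattern.

Puromycin toxicity could also mimic a need for translation. However, it would have to disable a large share of the cells within 3.5 hours, and killing at these doses generally takes considerably longer. Your puromycin-only wells and microscopy should reveal substantial damage, and a preserved PMA response would itself argue strongly against general toxicity.

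If only MIP-2 requires new protein, puromycin should reduce the MIP-2 response towards the unstimulated baseline, probably more at 10 than at 1 μg/ml, where inhibition of translation may be partial. The PMA response should stay close to 100% of its vehicle control at both doses. After subtracting the matching unstimulated backgrounds, you should therefore see a clearly lower puromycin-to-vehicle ratio for MIP-2 than for PMA.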